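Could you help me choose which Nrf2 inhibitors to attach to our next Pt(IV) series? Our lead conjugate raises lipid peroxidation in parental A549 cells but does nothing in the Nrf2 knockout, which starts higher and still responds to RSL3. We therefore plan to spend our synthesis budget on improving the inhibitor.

Hold the budget. Deleting Nrf2 may also slow the reduction that frees both payloads, and neither the baseline nor RSL3 excludes that. Repeat with free cisplatin, which bypasses reduction. Above all, measure cellular platinum for uptake, and intact conjugate and freed inhibitor by LC-MS for release, in both lines over time. Comparable uptake and release would support Nrf2 dependence, while less release at equal uptake means impaired activation. Glutathione levels cannot decide this, because protein cysteines may do the reducing. Labs' findings vary, so check your own lead before choosing analogues.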